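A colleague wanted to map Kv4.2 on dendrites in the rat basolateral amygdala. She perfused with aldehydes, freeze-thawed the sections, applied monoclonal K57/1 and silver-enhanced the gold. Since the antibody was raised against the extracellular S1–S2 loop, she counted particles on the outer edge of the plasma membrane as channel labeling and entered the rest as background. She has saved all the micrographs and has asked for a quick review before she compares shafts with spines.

Rescore the micrographs on both sides of the membrane, and expect the specific signal on the cytoplasmic side. Despite its immunogen, K57/1 labels that side in aldehyde-fixed rodent amygdala, so her background column probably holds most of the real labeling.

She should select cleanly cross-sectioned membranes and tally inner and outer particles separately. Parallel sections labeled for the intracellular Kv4.2 C-terminus should show the same side and extrasynaptic distribution. Identically processed knockout tissue tests specificity, with matched wild-type mice if the knockout is a mouse. If the inner label matches the second antibody and vanishes in the knockout, she should use it to compare shafts with spines.

Large silver grains and oblique cuts do not account for this pattern, because K57/1 also gives peroxidase product inside dendrites and labels the protoplasmic face of freeze-fracture replicas. The evidence is qualitative and limited to this antibody, so either method is a worthwhile check in her material. The cause is unknown, and her figure should retain the accepted topology while marking predicted epitope and observed label separately.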